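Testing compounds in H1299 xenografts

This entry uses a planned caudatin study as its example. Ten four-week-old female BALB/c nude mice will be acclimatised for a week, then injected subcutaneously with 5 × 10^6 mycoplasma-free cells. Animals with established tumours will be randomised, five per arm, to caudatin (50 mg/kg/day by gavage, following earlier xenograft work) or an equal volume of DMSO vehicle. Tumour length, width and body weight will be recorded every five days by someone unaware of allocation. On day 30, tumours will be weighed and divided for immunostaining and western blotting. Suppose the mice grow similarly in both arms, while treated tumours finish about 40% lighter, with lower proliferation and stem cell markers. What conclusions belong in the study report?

The main alternative to an antitumour effect is that a month of caudatin makes the mice ill, and sick hosts support smaller tumours. To account for a 40% reduction, though, liver injury or reduced feeding would probably have to be substantial, and in young, growing mice that should show up as poorer weight gain. Your arms grow alike, and the tumour mass difference is probably too small to conceal much wasting. Mild organ injury remains possible, but it is an unlikely explanation for an effect this size. Any burden from DMSO and gavage is shared by both arms.

The other risk is reading too much into the markers. Lower proliferation staining fits slower growth, but lower stem cell marker expression does not establish that tumour-initiating cells were depleted. That claim would need a functional test, such as limiting-dilution transplantation. This limits the mechanistic wording without weakening the growth result.

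Your report should conclude that oral caudatin at 50 mg/kg/day inhibited H1299 xenograft growth in female nude mice, reducing final tumour weight by about 40% relative to vehicle, with lower proliferation and stem cell marker expression. Give the effect with its confidence interval and the growth curves. You can also say that treatment had no apparent effect on body weight, suggesting it was tolerated over this period. Reserve any claim of liver or general organ safety for serum chemistry and histology.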